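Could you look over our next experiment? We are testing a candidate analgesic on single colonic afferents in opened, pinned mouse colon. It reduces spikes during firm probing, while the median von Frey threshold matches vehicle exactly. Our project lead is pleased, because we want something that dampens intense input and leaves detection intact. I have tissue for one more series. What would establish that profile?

Spend that series on threshold, because intact detection is the unsupported half of your claim. Successive filaments often differ about twofold, so an afferent could need substantially more force and still answer to the same filament.

1. Decide beforehand what threshold increase would spoil the desired profile.
2. Center a force-feedback probe on each hotspot and load continuously from 0 to 100 mN over 10 seconds. Adapt range and speed to colon in pilots, then use identical settings and tips for drug and vehicle.
3. Read the force at the first evoked spike. Keep nonresponders as exceeding the maximum.
4. Collect firing separately with 10-second holds, and plot it against force minus that afferent's threshold. A slope that stays shallower suggests lower gain.
5. Estimate the drug-to-vehicle threshold ratio within each afferent class. Claim spared threshold only if its confidence interval excludes your chosen increase.

Apply filaments to these afferents too, analyzing them separately, since the case for ramps being more sensitive is still indirect. For now, tell your lead that firing falls and the threshold question remains open.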